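**Handout: What processing leaves behind**

Laser capture collects chosen cells from frozen tissue sections, often guided by fluorescence. Soluble fluorescent proteins vanish during preparation, probably by leaking out, so workers may settle for nuclear labels that hide cell shape. Yet labels fused to proteins threaded repeatedly through the membrane still outline neurons after ethanol and xylene.

To sequence rare bacteria in milk, workers first break the animal's cells and digest their DNA. Ethanol preservation seems likely to expose bacterial DNA to that digestion too. For unknown reasons, enough can remain, and skipping the step lets host DNA swamp it.

In each case, avoiding a presumed loss costs real information.

**Exercise**

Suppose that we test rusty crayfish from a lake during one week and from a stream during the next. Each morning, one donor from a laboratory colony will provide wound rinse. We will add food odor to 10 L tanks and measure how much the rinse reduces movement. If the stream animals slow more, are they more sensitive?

**Solution**

The stimulus is remade every day, as though it couldn't be kept. Such precautions can be unnecessary, since detection may need only a durable fraction of the original material. Freezing corresponds to the solvents, the alarm cue to the label or bacterial DNA, and daily killing to the costly detour. Each population meets different donors, so stronger rinse in week two could pass for greater sensitivity. The conclusion isn't secure.

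Northern crayfish rinse can stay active for about a month at −20°C, making daily donors unnecessary. The reason is unknown, and laboratories report mixed results, so for rusty crayfish this is only a possibility to test.

Pool filtered rinse from three donors, at 100 mL each, and freeze daily portions immediately. After two weeks, compare thawed rinse, fresh rinse and water at the intended dose. If both rinses slow animals similarly and water doesn't, use one frozen pool, interleave the populations, and finish each portion within 3.5 hours of thawing.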